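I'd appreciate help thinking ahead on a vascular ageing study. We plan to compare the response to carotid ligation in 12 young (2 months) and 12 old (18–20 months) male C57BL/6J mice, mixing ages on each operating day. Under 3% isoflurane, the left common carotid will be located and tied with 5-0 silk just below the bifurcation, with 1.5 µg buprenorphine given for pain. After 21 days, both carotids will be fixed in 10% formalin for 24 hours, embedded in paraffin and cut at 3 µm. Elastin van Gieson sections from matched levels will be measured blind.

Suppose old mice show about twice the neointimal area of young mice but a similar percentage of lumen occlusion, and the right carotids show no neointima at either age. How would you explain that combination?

Let's write down what we measure. Neointimal area is the tissue between the lumen and the internal elastic lamina, and percentage occlusion is that area divided by everything inside the lamina. If the numerator doubles and the fraction holds, the enclosed area must also roughly double, meaning a diameter about 1.4 times larger. For illustration, 20,000 out of 50,000 µm² and 40,000 out of 100,000 µm² are both 40%.

Could surgical handling have produced the thickening? The untouched right carotids exclude spontaneous age-related neointima, but they don't test handling. However, gentle exposure normally causes little intimal growth compared with three weeks of arrested flow, and it would have to affect old mice far more, along the measured segment, to explain a doubling. With ages mixed across operating days and matched levels clear of the knot, that is unlikely.

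What else could give these areas? Organized thrombus can resemble neointima near the tie, so we should recognize and score it separately. Also, without pressure fixation, young elastic arteries may collapse more than stiff old ones, inflating their percentage occlusion. That wouldn't double the tissue area, and we can check it by calculating the enclosed area from the lamina's traced perimeter. If age made no difference to tissue growth, we would expect similar neointimal areas, with less occlusion in any larger vessels.

The likeliest explanation is therefore that old mice form more neointima inside a larger artery, leaving proportional narrowing similar. Their carotids probably start wider, and may also shrink less or remodel outward more after ligation. We can separate these contributions by comparing lamina perimeters in the right carotids across ages, then left-to-right ratios within each mouse. We should report greater absolute neointimal growth with similar relative stenosis, without inferring that old cells are intrinsically twice as responsive.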